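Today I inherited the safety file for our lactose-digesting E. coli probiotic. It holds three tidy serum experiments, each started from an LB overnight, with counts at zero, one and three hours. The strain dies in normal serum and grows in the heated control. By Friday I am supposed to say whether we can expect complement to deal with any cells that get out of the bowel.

Counts like these come from growing cells in whatever is convenient and then exposing them to serum, so they reflect the culture's history as well as the strain. All three repeats share one history. After growth in minimal medium, this same strain might multiply in serum, and more LB repeats would never show me that.

I'll set up LB and M9 with 0.4% glucose side by side, controls included, using washed starters and no yeast extract, casamino acids or added iron. Once growth phases match, I'll wash the cells and mix them directly with nine volumes of normal or heat-inactivated serum. I'll calculate CFU(t)/CFU(0), leave values above one uncapped, repeat on separate days, and base my answer on the highest survival.

I also want fresh fecal cells from germ-free mice colonized for five days, washed but never cultured. Such cells seem to behave like M9 cultures, but the evidence is narrow, so I should check ours, especially if my two media disagree. Friday's answer will have to be provisional.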